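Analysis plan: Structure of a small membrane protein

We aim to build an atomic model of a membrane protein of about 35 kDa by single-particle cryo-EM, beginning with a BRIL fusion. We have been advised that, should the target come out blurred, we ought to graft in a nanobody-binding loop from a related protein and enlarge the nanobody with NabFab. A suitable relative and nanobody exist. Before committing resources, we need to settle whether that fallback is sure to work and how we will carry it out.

Success is not assured, but grafting is the right default. In detergent-solubilized human MTCH2, a carefully designed BRIL fusion leaves the target unmodelable, while a UCP1 loop with enlarged nanobody pMb65 gives buildable maps of roughly 3–4 Å. Other targets and donor nanobodies are untested. The likely explanation is firmer attachment of the added mass. If the graft and binder instead steady MTCH2 itself, the benefit will transfer less predictably.

1. We will judge the BRIL map by the density of the target. If that is poor, we will run target-masked refinement before abandoning the data, since processing may account for some of the graft's advantage. A map that becomes buildable will be used.
2. Otherwise, we will select a poorly conserved, mutation-tolerant loop that matches the donor loop in position and approximate length, and replace it with the donor loop. This takes priority over further linker designs.
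3. We will adapt the nanobody's framework to bind NabFab and purify all three binders: the nanobody, NabFab and an anti-Fab nanobody.
4. We will assay the chimera against the unmodified protein, looking for retained activity.
5. We will purify the chimera in detergent, starting from the MTCH2 conditions of 2% undecyl maltoside for solubilization and 0.07% thereafter.
6. Target, nanobody, NabFab and anti-Fab nanobody will be incubated overnight at 4°C at a molar ratio of 1:1.5:2:2.5. Size exclusion should show all four in one peak.
7. Grids will be frozen at 3.4–5.9 mg/ml. Processing will conclude with global CTF refinement, reference-based motion correction, nonuniform refinement and local refinement under a target mask.

A graft that loses activity or fails to coelute will be redesigned. The first one that passes both tests will receive a full data collection, and we will build from its locally refined map.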